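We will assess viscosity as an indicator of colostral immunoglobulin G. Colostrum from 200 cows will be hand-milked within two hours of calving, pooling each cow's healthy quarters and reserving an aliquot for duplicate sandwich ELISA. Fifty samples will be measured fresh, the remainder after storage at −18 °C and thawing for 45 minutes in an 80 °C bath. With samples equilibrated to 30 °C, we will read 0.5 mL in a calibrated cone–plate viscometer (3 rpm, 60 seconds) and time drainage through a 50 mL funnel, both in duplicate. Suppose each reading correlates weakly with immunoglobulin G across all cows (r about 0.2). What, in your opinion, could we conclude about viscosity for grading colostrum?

I start with what hot-bath thawing assumes: that the material melts and returns unchanged. Ordinary milk stays fluid at 80 °C because its protein is mostly heat-stable casein. Colostrum contains roughly a hundred times more immunoglobulin G, which aggregates at temperatures a little above 60 °C. Over 45 minutes, modest samples will thaw and then approach bath temperature, thickening or gelling. Cooling to 30 °C cannot reverse that. This affects 150 of the 200 samples, easily enough to obscure a real relationship. If the ELISA aliquots are heated too, the reference values are also compromised.

I also notice that funnel timing and single-speed readings work best for uniform, Newtonian liquids. Colostrum can be shear-thinning, and its fat and casein vary. Fixed conditions make fresh samples reasonably comparable, but heat-induced clots would disturb both instruments, so their agreement offers little reassurance.

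I would conclude that the pooled correlation of 0.2 cannot tell us whether viscosity grades fresh colostrum, because it mostly describes cooked material. I would analyse the 50 fresh samples separately, including how well they classify colostrum around 50 g/L, and thaw the others at about 40 °C, checking paired fresh and thawed portions. Viscosity might still prove a poor indicator, but that must be established in undamaged samples.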